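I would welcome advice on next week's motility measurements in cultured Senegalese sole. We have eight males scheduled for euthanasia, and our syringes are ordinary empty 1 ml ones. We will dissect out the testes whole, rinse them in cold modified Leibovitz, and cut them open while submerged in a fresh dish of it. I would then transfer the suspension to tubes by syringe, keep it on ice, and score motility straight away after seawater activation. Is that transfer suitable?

Go ahead with the empty syringes and transfer the suspension as you describe.

The time to worry about an empty syringe is when sole are stripped through the pore. Milt collected that way and left undiluted for a few minutes has lower motility, and keeps less well in the fridge, than milt drawn straight into extender. Urine is the likely culprit, although dry handling or traces of seawater could be responsible. That is why stripping syringes are loaded with medium in advance.

Your sperm will be released from rinsed testes beneath the surface of the medium. They never pass through the pore, where they would meet urine or seawater, and they spend no time outside the tissue undiluted. None of the three possible causes is present. What enters your syringe is already a suspension in extender, so putting medium in the barrel first would only dilute it further.

Open the testes in the dish, draw up the suspension with your ordinary syringes, put the tubes on ice, and activate and score as planned.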